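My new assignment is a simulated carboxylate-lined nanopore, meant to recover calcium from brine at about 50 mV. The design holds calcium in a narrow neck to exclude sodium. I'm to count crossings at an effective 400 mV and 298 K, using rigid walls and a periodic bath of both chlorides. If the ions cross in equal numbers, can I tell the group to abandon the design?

Running out of feed ions would be the obvious concern, but the periodic bath recycles them.

What bothers me is testing a sorting device at eight times its working load. Where sorting depends on an occupant staying in the way, enough force may shift the occupant or carry others around it. The accelerated test would then describe a different contest.

My occupant is the calcium in the neck. If 400 mV compromises it, sodium will be overcounted and we could discard a pore that works at 50 mV.

I know that simulated selectivity can vanish like this. A charge-scaled CaV1 pore goes from strongly preferring calcium at 100 mV to roughly no preference at 200 mV, probably through failure of its block. For a synthetic pore that is only a suspicion, and I can't borrow the threshold.

Equal counts therefore wouldn't justify abandoning it. I'll run longer replicates at an effective 50 mV and keep their ratio and counting interval apart from the fast series. I'll also compare sodium conductance with and without calcium at each voltage. My recommendation will rest on the 50 mV result.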